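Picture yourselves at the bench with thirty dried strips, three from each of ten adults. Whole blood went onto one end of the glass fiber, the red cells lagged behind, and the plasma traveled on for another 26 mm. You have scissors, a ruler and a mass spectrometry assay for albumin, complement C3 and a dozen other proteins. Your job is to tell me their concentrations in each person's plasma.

Equal areas of that pale zone do not give you equal amounts of protein. The first five millimeters after the red cells can give you nearly twice what you get elsewhere, and after that the yield slides down slowly. Abundant and scarce proteins both behave this way. So if you snip beside the cells and just check that nothing looks pink, your whole panel can read high.

Put your ruler's zero on the red edge. Cut at five, cut at twenty, and extract all of the middle piece, the same way every time. Its area gives you a volume once you have calibrated that window against matched liquid plasma.

Now compare one person's three strips. Is everything high on one of them? Then divide each strip's responses by its own total protein and multiply by the average total for the three. Hang on to the original numbers, because people really do differ in total protein.

We don't know why this gradient forms, and the evidence is narrow. Before cutting real samples, run spare strips in five-millimeter steps and see where your own curve levels out.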